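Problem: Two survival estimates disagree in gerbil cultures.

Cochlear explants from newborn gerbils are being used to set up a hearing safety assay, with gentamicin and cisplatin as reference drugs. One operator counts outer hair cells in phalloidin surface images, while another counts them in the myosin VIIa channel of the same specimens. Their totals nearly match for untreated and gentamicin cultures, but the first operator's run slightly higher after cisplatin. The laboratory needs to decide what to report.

The likely cause is decapitation. Cisplatin can remove a hair cell's body and leave its actin-rich bundle at the surface, where it passes for a survivor. Gentamicin seldom does this, which explains why surface scoring can be acceptable for one reference drug and too generous for the other.

To confirm the cause, overlay both channels and move down from each bundle one optical section at a time. Avoid maximum projections, which can hide the gap under an adjacent cell. Check that nearby bodies stain well at the same depth, to exclude poor antibody penetration.

To fix the counts, rescore matched segments in all groups, accepting only bundles attached to a myosin VIIa-positive body. Report 100 × mean accepted count after treatment / mean accepted count in controls. Log detached bundles and bare bodies separately, since the latter may be injured but living.

In neonatal mouse tissue, expect decapitation in very roughly 7% of cells with cisplatin and 2% with gentamicin. Gerbils may differ, so rely on your own tally. Where only surface images survive, describe the result as bundle retention and warn that it may overstate cisplatin survival.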